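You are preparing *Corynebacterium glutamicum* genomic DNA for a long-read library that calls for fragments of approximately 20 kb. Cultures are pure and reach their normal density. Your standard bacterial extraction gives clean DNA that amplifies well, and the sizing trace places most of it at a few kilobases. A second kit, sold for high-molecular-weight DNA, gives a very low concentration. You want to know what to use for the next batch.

**The likely cause is the lysis step.** Mechanical disruption can cut DNA to 2–8 kb, whereas detergent-based kits may fail to breach this envelope even with extended incubation.

**The remedy is to pair mixed detergents with Zymolyase.** Do not rule it out because the cells lack yeast β-1,3-glucan. The product contains protease alongside its glucanase, and this may assist the detergents.

1. Harvest 25 ml of saturated overnight LB culture (4,000 × g, 5 minutes).
2. Suspend the cells in 2 ml of a solution of 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A.
3. Add 30 units of Zymolyase 100T. The mixture is effective despite the SDS and requires no beads, lysozyme or proteinase K.
4. Hold at 50°C for 30 minutes, a stage designed to promote protease action.
5. Transfer to 37°C for 3 hours and mix gently at intervals. Expect obvious thickening.
6. Purify with phenol:chloroform:isoamyl alcohol under a fume hood, followed by isopropanol precipitation. Invert to mix and pipette with wide-bore tips.
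7. Determine yield fluorometrically and verify a size near 20 kb on a low-percentage or pulsed-field gel.

**If the lysate stays watery and yields little,** suspect incomplete lysis. Confirm that nobody skipped the 50°C stage, omitted an ingredient or substituted purified glucanase.

**If DNA smears below 10 kb,** look for vortexing, narrow tips or nuclease contamination.

**If the gel looks right but reads are short,** review the library and run, since long input does not ensure long reads.

This remedy rests on a single isolate, and neither its mechanism nor any advantage over lysozyme is established. Check a new strain against a tube lacking Zymolyase, and pilot any work needing much longer DNA.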